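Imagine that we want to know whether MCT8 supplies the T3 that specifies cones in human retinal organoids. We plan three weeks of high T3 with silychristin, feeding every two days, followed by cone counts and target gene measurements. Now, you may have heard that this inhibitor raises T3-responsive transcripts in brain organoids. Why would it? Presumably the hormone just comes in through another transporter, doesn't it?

The rise after weeks of treatment is real, but its explanation is unsettled. Another entrance could preserve the response, yet why would that enlarge it? Conceivably, controls exhaust their T3 between feeds while treated cultures keep some.

Retina need not behave identically. So, before interpreting cones, we compare T3 with and without silychristin, alongside tissue-free wells, measuring hormone loss, viability, HR and KLF9 together. If healthy treated organoids remove less T3 without those transcripts falling, we will judge our block by what remains in the medium.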